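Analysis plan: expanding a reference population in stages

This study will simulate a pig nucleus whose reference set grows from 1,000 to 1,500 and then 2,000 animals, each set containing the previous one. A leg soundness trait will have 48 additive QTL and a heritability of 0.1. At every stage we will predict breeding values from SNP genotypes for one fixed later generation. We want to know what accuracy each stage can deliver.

We will fit a tuned random forest as well as GBLUP at every stage. In such populations the forest is more accurate with about 50 additive QTL, particularly at these sizes and this heritability, although its lead vanishes by 100 QTL. GBLUP alone would therefore understate what each stage can deliver.

One replicate will be reserved for tuning. Both models will use all the others, with accuracy defined as the correlation between predicted and true breeding values. For each stage, we will report the forest's accuracy, its paired difference from GBLUP and that difference's standard error.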